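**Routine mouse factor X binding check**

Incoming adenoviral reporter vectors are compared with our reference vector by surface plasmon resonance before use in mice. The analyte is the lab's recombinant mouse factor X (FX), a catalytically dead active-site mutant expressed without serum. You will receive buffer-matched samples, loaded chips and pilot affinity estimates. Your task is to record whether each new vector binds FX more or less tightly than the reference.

Most people would simply thaw and dilute the FX, and here that is correct.

1. Use it untreated. Plasma-derived FX needs GGACK (125 µM, 30 minutes on ice) and dialysis because trace factor Xa disturbs certain adenovirus types, but our mutant cannot yield active Xa.
2. Inject at least four concentrations around each estimated KD to constrain the fit, with one duplicate to reveal surface changes.
3. Subtract blank and reference-channel signals to remove background.
4. Fit globally to a 1:1 model and compare KD = koff/kon, omitting poor fits because their constants are unreliable.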